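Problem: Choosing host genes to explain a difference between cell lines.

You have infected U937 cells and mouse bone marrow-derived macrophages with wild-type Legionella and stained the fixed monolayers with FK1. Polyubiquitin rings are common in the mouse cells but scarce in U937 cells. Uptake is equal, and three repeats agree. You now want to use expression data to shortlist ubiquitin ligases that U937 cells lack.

A shortlist made now could chase a defect that does not exist. FK1 also labels cytosolic polyubiquitin, which can conceal rings in every repeat, however equal the uptake. Both cell types usually give roughly 55–80% positive vacuoles when stained intact, so check detection first.

Diagnosis: Image intact cells carrying wild-type or translocation-defective dotA bacteria at identical, unsaturated settings. If the controls separate clearly in each host, keep the intact counts. Test this locally, because U937 masking varies between labs, and masking in Drosophila Kc167 remains unconfirmed.

Remedy: If bright cytosol obscures the wild-type signal, gently break both cell types in cold, isotonic, detergent-free buffer with protease inhibitors and N-ethylmaleimide. Remove nuclei at low speed, spin the postnuclear supernatant onto coated coverslips, fix, and stain. Score at least 100 membrane-marker-positive vacuoles per replicate against a dotA threshold. Confirm that mouse scores hold steady and dotA stays negative.

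Decision: If the gap closes, masking is likely and the shortlist loses its rationale. If it persists, examine timing, membrane damage, and selective vacuole loss alongside ubiquitination.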